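A protein chemist would reasonably suppose that an antibody gripping one end of a molecule cannot bias measurements at the other. But purify soluble HIV envelope protein with a shape-selective antibody, and even distant sugar sites look fuller than they are across all secreted trimers. Copies lacking sugars may fold badly and be missed.

Or take a membrane complex, labeled where its ligand binds, then nicked with protease and spun through a gradient. It can travel normally while a strongly labeled piece lags at the top, perhaps detached by detergent. Read only the peak and you undervalue that piece.

Notice that repetition rescues neither measurement. Every run omits the same kind of material, so the results can agree beautifully.

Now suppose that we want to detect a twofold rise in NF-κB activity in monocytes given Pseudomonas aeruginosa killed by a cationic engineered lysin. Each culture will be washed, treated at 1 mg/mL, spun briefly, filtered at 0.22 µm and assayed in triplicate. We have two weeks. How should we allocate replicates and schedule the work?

Before counting wells, ask what reaches them. The filter selects, as the antibody and the gradient do, and the omitted material here may be inflammatory debris aggregated by lysin. More cultures could simply make us more confident of a false negative.

For the one lysin and strain where this is known, filtration reduces about sixfold activation to background. So spend your replicates on independent, unfiltered preparations, each at several dilutions in triplicate, and give each a filtered partner purely for comparison. Use the first days to find a treatment that leaves no survivors. Then allow at least one night per preparation for the sterility plate: 100 µL, residual lysin neutralized, 37°C. Count a preparation as a replicate only if its plate stays blank, and estimate activation from its unfiltered wells.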